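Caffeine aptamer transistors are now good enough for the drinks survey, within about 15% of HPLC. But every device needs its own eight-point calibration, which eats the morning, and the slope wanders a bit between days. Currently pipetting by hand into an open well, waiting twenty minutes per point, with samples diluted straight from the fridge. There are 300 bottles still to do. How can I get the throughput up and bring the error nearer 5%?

Replace the individual curves with one master curve plus two standards per device, and bring everything to the same temperature every day. Cold samples and slope drift are my first suspects for the error. They may be linked, since temperature can change how an aptamer refolds on binding, weakening or even reversing the signal.

1. Test the shortcut on your existing data. Normalise each device's curve using a low and a high standard, then predict the other six points. If they miss by over 5%, try three standards.

2. Degas and dilute samples the day before, and let them reach measurement temperature alongside the standards. Dilute by weight into running buffer, aiming for the steep middle of the curve with matched pH and salt.

3. Record one full time course. If the response settles in five minutes, stop waiting twenty. Otherwise, mix consistently and test a fixed early reading.

4. Run six to eight devices in parallel with a multichannel pipette, covering the wells against evaporation. A flow cell is worthwhile if liquid exchanges cause jumps.

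5. Read each drink on two devices, with a check standard every five samples. Recalibrate when it is more than 5% out. If the slope still wanders, run a blank and both standards at 21, 25 and 35 °C, and thermostat where the response is strong and changes least.

Try this on twenty drinks against HPLC first. Bias by drink type calls for more dilution or matrix-matched standards, while random scatter calls for replicates. A logarithmic response may limit you to nearer 10%, so if 5% is essential, use HPLC, where 300 ten-minute runs take about 50 instrument hours.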